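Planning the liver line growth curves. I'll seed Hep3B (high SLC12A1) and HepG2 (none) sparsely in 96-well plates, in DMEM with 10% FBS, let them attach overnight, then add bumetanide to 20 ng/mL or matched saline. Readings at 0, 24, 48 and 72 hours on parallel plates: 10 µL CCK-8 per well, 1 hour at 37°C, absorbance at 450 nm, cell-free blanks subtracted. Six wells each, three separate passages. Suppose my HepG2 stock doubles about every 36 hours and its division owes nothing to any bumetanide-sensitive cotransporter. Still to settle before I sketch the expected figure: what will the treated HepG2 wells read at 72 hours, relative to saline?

If HepG2 division doesn't depend on a bumetanide-sensitive cotransporter, treated wells should grow just as the saline wells do. Seventy-two hours allows about two doublings, so both should reach roughly four times their starting blank-subtracted signal, provided the readings stay in the linear range, which sparse seeding favors.

CCK-8 reports the metabolic activity of living cells, so direct toxicity could lower the reading and pass for slower division. That would require bumetanide to be harmful at 20 ng/mL. With a molecular weight of about 364, this is only about 55 nM, and binding to serum albumin will reduce the free concentration further. Cultured cells routinely tolerate 10 µM in transport experiments, nearly 200 times more, and nonspecific toxicity would be expected only at higher concentrations still. There is no realistic route to appreciable killing at my dose.

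I'll draw the two HepG2 curves on top of each other, with treated wells at about 100% of saline at 72 hours, give or take ordinary well and passage scatter.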